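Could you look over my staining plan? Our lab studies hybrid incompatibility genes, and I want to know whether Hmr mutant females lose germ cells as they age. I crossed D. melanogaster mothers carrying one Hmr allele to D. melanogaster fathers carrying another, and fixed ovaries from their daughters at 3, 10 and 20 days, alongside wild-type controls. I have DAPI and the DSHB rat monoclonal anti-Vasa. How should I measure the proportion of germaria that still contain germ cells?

Go ahead with the rat monoclonal. The time to worry about it is when the fathers are D. simulans. It recognizes only the melanogaster version of the two species' Vasa, and in those hybrids only the simulans version has been detectable from the germarium through stage 3. Occupied germaria can then look empty, so an antibody validated on both species is needed. Both of your parents are melanogaster, however, and an Hmr mutation does not change which species' Vasa their daughters make.

Stain mutants and age-matched controls together with anti-Vasa and DAPI. Choose imaging settings that show germarial staining clearly, and collect stacks through the full depth of each germarium. With the genotypes hidden, count a germarium as occupied if it contains any Vasa-positive cells.

For each female, divide occupied germaria by all germaria scored, then compare genotypes at each age. State the antibody and how you selected ovaries. As with any claim of germ cell loss, confirm some empty germaria using Traffic jam and alpha-spectrin. You do not need a second Vasa antibody.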